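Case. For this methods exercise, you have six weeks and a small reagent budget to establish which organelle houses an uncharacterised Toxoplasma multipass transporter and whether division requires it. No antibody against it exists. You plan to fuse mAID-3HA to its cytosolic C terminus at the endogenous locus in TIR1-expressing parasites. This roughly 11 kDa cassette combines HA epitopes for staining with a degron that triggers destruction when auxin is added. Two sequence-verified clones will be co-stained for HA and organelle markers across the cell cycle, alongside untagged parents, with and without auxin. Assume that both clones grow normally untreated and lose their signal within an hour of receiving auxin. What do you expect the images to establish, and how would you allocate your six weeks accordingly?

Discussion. Let's start with the clocks. Tachyzoites divide every six to eight hours, so depletion within one hour is fast enough to catch the first affected division. Background staining shouldn't fool us, given untagged parents and a signal that vanishes with auxin. An inaccessible degron is excluded by that same disappearance, and two clones make a stray mutation unlikely.

Does the signal mark the native address, though? Both clones carry the same 11 kDa addition, and I know that membrane proteins often keep sorting signals in their cytosolic tails. The tag needn't even block sorting to mislead us. If export from the ER or Golgi normally takes twenty minutes and now takes four hours, a large share of the protein in a cell doubling every seven hours will be in transit. Packed into the tiny Golgi, that pool could outshine the real destination.

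I'd like normal growth to dismiss this, but it can't. A dispensable transporter could be anywhere without affecting growth, and an essential one with spare capacity might manage with a fifth correctly delivered. Auxin would remove both pools, so even a dramatic division defect wouldn't show that the brightest compartment is where the protein works.

I therefore expect the images to establish confidently where the fusion accumulates. That is probably the native location, but misrouting is a substantial risk, and it affects half our question. The cheap test is an endogenous line with just a small epitope elsewhere, at the N terminus if no targeting sequence is predicted, or in a poorly conserved loop. Since cloning takes three to four weeks, we can't wait for the first images to look suspicious.

So I'd build that line alongside the degron clones in weeks one to three. Weeks four and five go to comparative staining, division counts and seven-day plaque assays with and without auxin, and week six to repeats. We judge the requirement for division from depletion, and name the organelle only if the two tags agree.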